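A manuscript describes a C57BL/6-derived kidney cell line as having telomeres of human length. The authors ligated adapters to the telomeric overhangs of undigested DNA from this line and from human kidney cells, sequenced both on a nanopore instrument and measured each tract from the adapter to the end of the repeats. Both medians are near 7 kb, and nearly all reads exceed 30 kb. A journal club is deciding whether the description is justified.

**1. Under what circumstances do short mouse telomeres falsely appear to match human ones?**

This happens when whole terminal restriction fragments are taken as telomere lengths. In C57BL/6 DNA cut with HinfI, those fragments contain some 10 kb of subtelomere, much more than human fragments do. One then plots mean fragment size against telomeric signal for equally loaded samples and subtracts the intercept.

**2. Does anything need subtracting from these medians?**

No. Each measurement stops where the repeats end, so subtelomeric DNA has already been excluded in both species. Taking off another 10 kb would remove DNA that was never counted and produce a negative length. The reads are also much longer than the typical tract, so read length should do little to favor short telomeres.

**3. How should the journal club read the result?**

It should compare the medians directly, with the usual attention to variation between replicates. Both values are repeat lengths measured in the same way, and they support the claim that the line's median telomere length resembles that of these human cells.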